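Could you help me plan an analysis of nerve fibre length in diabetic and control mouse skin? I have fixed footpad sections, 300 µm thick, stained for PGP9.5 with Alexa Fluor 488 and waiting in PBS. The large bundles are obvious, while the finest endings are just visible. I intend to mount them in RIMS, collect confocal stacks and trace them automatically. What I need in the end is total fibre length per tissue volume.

Protect the faint endings first, or your tracing will underestimate length. The concentrated iohexol in RIMS dims Alexa Fluor 488 and other xanthene dyes. OPTIClear lessens this loss, without abolishing it, by letting other solutes supply part of the refractive index.

Prepare it with 32% iohexol, 25% 2,2'-thiodiethanol and 20% N-methylglucamine, all w/v, adjusted to pH 7-8 with HCl. Give both groups six hours at 37 °C and image promptly in it. Evidence comes mainly from dyes and brain, so confirm ending visibility in spare skin. Then divide traced length by imaged volume.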